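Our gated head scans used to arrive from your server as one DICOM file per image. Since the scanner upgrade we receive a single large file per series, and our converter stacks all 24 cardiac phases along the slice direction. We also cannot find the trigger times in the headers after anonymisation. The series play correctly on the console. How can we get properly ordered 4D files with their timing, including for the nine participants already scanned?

The upgrade has most likely switched the export to enhanced multiframe DICOM, which your converter is misreading. Since the series play correctly on the console, your nine participants should not need rescanning. The simplest fix is to have them exported again in classic single frame format, if the scanner offers it, and make that the default for your study. Ask now for the originals to be protected, before the console clears them.

The timing may still be in your files. Enhanced DICOM normally replaces Trigger Time (0018,1060) with Nominal Cardiac Trigger Delay Time (0020,9153), nested in the Cardiac Synchronization Sequence (0018,9118) within the Per-frame Functional Groups Sequence (5200,9230). Compare one series before and after anonymisation. If the field disappears, the anonymiser needs to retain it and the nine need reprocessing from the originals. If neither copy has it, check the vendor's private fields and a direct console export.

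To convert the files you have, try the latest dcm2niix first and check that the fourth dimension is 24. If it still stacks them, use pydicom to read each frame's position and trigger delay, sort by position along the slice normal and then by delay, and write the 4D array with nibabel. Avoid simply reshaping the stack, because frame order can vary. Save the delays in a sidecar file, as NIfTI holds only one time step.

If the timing is lost everywhere, order the frames by their dimension index values. For retrospective gating, the phase spacing is approximately the mean RR interval divided by 24, which you should label as estimated. For prospective gating, use the protocol's initial delay and temporal resolution instead.

Before converting all nine, check that one participant has 24 phases at every slice and matches the console in orientation and playback. Also compare the voxel spacing with an older scan, since some converters silently default to 1 mm when they miss the nested field.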